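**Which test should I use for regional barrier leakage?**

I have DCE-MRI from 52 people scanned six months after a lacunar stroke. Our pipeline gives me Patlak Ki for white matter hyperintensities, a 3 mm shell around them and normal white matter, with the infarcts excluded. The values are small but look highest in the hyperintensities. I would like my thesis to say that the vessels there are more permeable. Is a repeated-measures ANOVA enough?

**Best answer**

That would tell you whether leakage per volume of tissue differs. Ki is roughly permeability times vessel surface area, so equally permeable vessels can give different values. You should also report the intercept, plasma volume (vp), and show your comparison with and without it.

1. Clean the masks by dropping voxels with cerebrospinal fluid probability over 0.05. Lesion Ki may fall by around a tenth.
2. Average the concentration curve within each person's regions, then fit Ki and vp.
3. See which way each changes. Some labs find higher vp in lesions and shells and others lower, so rely on your own data.
4. Plot Ki against vp. You want the regions to overlap, with linear trends of similar steepness.
5. Run `mmrm(Ki ~ region + vp + us(region | id), data = d)` in R, and again without vp.
6. Give both sets of contrasts with confidence intervals, plus the vp effect.

Take most care over the wording. If Ki and vp rise together, adjustment may remove much of your difference. Whatever remains suggests leakier walls, though it is not proof. If nothing remains, the walls could still be leakier. Lesions can have fewer, wider vessels, which hold more plasma per unit of wall, so adjusting for vp can remove a real effect. It is also a noisy estimate.

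Then test how stable the answer is. Replace vp with each person's mean and the regional deviation from it. Add age, sex and vascular risk factors. Calculate depth as distance to cortex divided by the summed distances to cortex and ventricle, cut normal white matter into three equal-volume bands, and compare lesions at similar depth. Finally, refit with extended Tofts, since Patlak fitting may itself link the parameters.

For permeability proper, you would need to divide Ki by a separate surface estimate, perhaps from vessel architecture imaging.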